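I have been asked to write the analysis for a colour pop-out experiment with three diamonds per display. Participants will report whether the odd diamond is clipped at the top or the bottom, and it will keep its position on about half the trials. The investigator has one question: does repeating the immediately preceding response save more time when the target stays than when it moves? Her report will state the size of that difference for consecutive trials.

First I need to sort trials by their relation to the preceding one, crossing same or different response with same or different target position. Those four cells contain the answer.

Do I need a longer history? I would if she meant to claim that response priming never carries across positions, or wanted a model of its spatial reach. In sparse displays like these, older responses give some benefit at other positions even though the latest gives next to none, so consecutive trials would mislead her on those questions. But both her question and her reported conclusion concern the immediately preceding response. Transfer from earlier trials would not make that conclusion wrong.

I will drop block openers, errors and trials following errors, then calculate each person's four means. Switch minus repeat gives one benefit for stationary targets and another for moved targets. Their difference is the interaction she wants. I will run a paired test on the two benefits and report the difference, with its confidence interval, as a lag-one effect.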